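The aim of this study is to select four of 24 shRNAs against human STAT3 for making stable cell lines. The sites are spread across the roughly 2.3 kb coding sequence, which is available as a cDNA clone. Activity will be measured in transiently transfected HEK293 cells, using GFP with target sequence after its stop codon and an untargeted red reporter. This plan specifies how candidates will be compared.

The conventional design scores every hairpin against one full-length insert, but this can underestimate silencing and tends to penalise sites distant from GFP. We will therefore base the ranking on separate reporters carrying native fragments of about 400–650 bp, each inserted in the sense orientation immediately after GFP in one backbone. Sites will keep a few dozen flanking bases, and adjacent fragments will share a site where possible.

Each hairpin will be assayed on its matching fragment, and each fragment will have empty-vector and non-targeting controls. At 48 hours, the green and red indices, G and R, will be calculated as percentage positive multiplied by the geometric mean fluorescence of those cells. Percentage knockdown will be 100 × [1 − (G/G₀)/(R/R₀)], where G₀ and R₀ are that fragment's empty-vector values.

Candidates exceeding about 75% with R/R₀ near one will be preferred. Differences smaller than the disagreement between overlapping fragments will count as ties. Since the fragment size is not a proven optimum, we will plot knockdown against distance from GFP, retest suspect sites closer in, and verify finalists on endogenous STAT3 mRNA.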